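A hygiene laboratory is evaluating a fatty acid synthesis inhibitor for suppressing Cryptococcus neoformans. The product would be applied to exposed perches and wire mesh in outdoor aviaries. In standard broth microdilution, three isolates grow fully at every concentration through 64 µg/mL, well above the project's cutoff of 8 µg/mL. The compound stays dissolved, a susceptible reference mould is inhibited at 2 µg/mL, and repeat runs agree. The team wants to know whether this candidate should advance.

The right reading follows from what produces a minimum inhibitory concentration, or MIC.

First, a well turns cloudy when its cells multiply despite the compound. The MIC is the lowest concentration that prevents this, so it describes the cells in whatever state the incubation conditions put them.

Second, that state depends partly on the atmosphere. Standard plates sit in air, with about 0.04% CO2. At the roughly 5% found in tissue, C. neoformans remodels its membranes and can become more susceptible to inhibitors of lipid synthesis. The evidence beyond triazoles is limited, and the causal link to remodeling is unproven.

Third, the error this introduces can be written as a ratio:

Shift = MIC in the test atmosphere ÷ MIC in the atmosphere of use.

For a medicine, the two atmospheres differ and the ratio must be measured. That calls for matched plates in air and 5% CO2, with a reproducible shift of fourfold or more taken as real.

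Fourth, this product would act on exposed outdoor surfaces. The atmosphere of use is ordinary air, just as in the test, so CO2 contributes no shift. Any extra potency at 5% would be unavailable on a perch.

The usual analysis therefore applies:

1. Confirm that the drug-free wells grew adequately by 72 hours at 35°C and that the sterile wells stayed clear.
2. Confirm that the compound was soluble and active, as the absence of precipitate and the reference mould indicate.
3. Look for the lowest concentration giving complete visual inhibition. There is none, so record each MIC as greater than 64 µg/mL in air.
4. Compare that bound with the cutoff. Since 64 ÷ 8 = 8, the candidate misses by more than eightfold.

The team should deprioritize the compound for this use on the data it already has.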